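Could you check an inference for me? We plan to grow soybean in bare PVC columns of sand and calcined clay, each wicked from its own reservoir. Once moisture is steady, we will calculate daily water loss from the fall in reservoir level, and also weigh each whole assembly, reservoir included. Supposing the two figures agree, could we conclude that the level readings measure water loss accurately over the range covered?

Yes, you could. Your setup does resemble one that misleads people, in which the container and filling affect the plant being measured. Soybean grows stunted and shallow-rooted in unlined pipes of this kind, for unknown reasons, and some clays damage it despite wicking well. That is why growth experiments need polyethylene sleeves and a clay tested to maturity.

To mislead you, though, poor growth must be able to change your answer. You are measuring the same lost water twice. A stunted plant may use less, but the balance and the reservoir will both register that smaller amount.

Use the pipes as they are. Multiply each fall in level by the reservoir's cross-sectional area, and compare it with the mass lost over the same interval.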